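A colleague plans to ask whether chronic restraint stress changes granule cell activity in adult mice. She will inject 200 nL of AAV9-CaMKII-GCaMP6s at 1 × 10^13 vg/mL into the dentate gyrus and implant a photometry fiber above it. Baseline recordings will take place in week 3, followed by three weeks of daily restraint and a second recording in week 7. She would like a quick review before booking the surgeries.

The undiluted GCaMP6s stands out. At this dose it causes generalized seizures and some deaths, likely by making granule cells more excitable. Seizures cluster at weeks 6–8 without an implant, but with her fiber they can begin at weeks 2–4, compromising even the baseline. GCaMP6f or a fiftyfold dilution nearly eliminates them in unimplanted mice. She should switch to GCaMP6f, confirm usable signals, and record 24–48 hours of video, EEG and EMG weekly in her first implanted mice, from week 2 through at least week 10, before committing the stress cohort.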